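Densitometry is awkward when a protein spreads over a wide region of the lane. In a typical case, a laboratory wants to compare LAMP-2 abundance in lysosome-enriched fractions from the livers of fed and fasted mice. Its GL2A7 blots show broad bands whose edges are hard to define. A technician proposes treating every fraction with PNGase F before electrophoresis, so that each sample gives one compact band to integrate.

Broad bands arise because copies of one polypeptide carry different glycans and migrate at different rates. Removing the N-glycans gathers those copies together, but they produce a signal only if the antibody still binds. With GL2A7 and mouse LAMP-2, expect the treated lane to be blank. Its intensity then says nothing about how much protein the liver contained.

The following procedure avoids that outcome.

1. Match the antibody to the sample's final state. To quantify a compact band, obtain an antibody validated on deglycosylated mouse LAMP-2. The cytoplasmic tail is a sensible target, although tails differ among isoforms, so a LAMP-2A reagent will not report total LAMP-2. If only GL2A7 is available, leave the fractions undigested and integrate the entire broad band. Endo H is no substitute, because it leaves complex glycans attached.

2. Locate the expected product by multiplying the mature residue count by 0.11 kDa. With residual O-glycans, it should lie at approximately 40-50 kDa.

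3. Try one fraction before committing the rest. Denature it, digest half, and incubate the other half identically without enzyme. Probe replicate lanes with GL2A7 and the replacement. This check matters because the evidence for signal loss is narrow, results elsewhere are mixed, and liver may behave differently.

4. Probe the same reactions for a control glycoprotein, such as LIMP-2 with E2Z5F. A strong band at reduced mass demonstrates enzyme activity and transfer. Disappearance of LAMP-2 does not by itself establish complete digestion.

5. Interpret any empty lane through these controls. An intact mock and shifted LIMP-2 suggest that GL2A7 no longer recognizes its target, and a band with the replacement confirms it. Loss of the mock signal suggests proteolysis or a handling fault.

6. Process the remaining fractions and quantify them with the validated antibody, working within its linear range and normalizing to total protein loaded.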